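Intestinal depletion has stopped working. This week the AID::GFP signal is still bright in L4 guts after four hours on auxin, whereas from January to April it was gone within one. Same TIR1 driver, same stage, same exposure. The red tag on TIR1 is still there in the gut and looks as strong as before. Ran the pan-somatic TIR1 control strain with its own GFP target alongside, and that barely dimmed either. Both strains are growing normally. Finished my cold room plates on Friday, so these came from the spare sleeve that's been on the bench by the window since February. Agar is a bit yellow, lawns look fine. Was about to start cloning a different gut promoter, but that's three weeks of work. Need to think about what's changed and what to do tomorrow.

The auxin in the spare plates has most likely degraded after months of light and warmth. That fits the yellow agar and both strains failing while TIR1 is still expressed, so I'll hold off cloning.

Tomorrow I'll make fresh 400 mM IAA in ethanol and add it to NGM cooled to about 50°C, at my usual concentration (typically 1 mM). For a same-day answer, I'll put L4s of both strains in buffer with food and 1 mM fresh auxin, alongside ethanol controls, and image at one and four hours.

If the GFP disappears, I'll bin the sleeve and repeat this week's experiments. If it doesn't, I'll try new powder or another lab's working plates before thawing fresh worms. New plates get dated, wrapped in foil, kept at 4°C and used within a month.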